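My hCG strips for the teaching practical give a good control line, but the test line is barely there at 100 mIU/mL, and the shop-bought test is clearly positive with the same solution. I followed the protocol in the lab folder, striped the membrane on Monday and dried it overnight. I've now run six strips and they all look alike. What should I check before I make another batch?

My first suspect is too little active antibody on the test line, followed by a weak conjugate. The shop test shows that your hCG is fine, and six matching strips suggest a batch problem. The control line only shows that antibody-coated gold is flowing, not that it binds hCG.

1. Check the capture antibody. Aim for about 1 mg/mL at 1 µL/cm in dilute phosphate, without detergent, glycerol or carrier BSA. Spot 0.5 µL of fresh antibody at 1 to 2 mg/mL onto a spare strip, dry it for an hour at 37°C and run it. A strong spot points to the striping solution or dispensing.
2. If the spot is also weak, try fresh conjugate, added wet. It should be red rather than purple, and well washed, since free antibody competes for hCG. Improvement points to ageing, coating or poor release from the pad.
3. Confirm that the antibodies are a matched pair, typically anti-beta on the gold and anti-alpha on the membrane. If fresh reagents fail, swap their positions or replace them.
4. Run 0, 100 and 1,000 mIU/mL, reading at ten minutes. A strong line at 1,000 may just mean your protocol is less sensitive than shop tests, which usually detect 25.

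If that works and the blank is clean, keep this batch and give the students 1,000 mIU/mL as their positive.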